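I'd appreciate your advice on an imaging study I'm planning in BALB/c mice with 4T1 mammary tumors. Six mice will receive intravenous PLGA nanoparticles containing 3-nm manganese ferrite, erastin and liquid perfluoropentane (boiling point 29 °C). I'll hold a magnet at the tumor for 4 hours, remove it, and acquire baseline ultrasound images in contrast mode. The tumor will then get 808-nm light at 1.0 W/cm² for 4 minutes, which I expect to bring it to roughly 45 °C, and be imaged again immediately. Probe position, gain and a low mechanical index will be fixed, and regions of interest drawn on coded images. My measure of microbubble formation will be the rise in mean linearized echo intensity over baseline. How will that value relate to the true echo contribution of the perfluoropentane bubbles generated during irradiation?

The rise should closely reflect the echo from bubbles generated during irradiation, since each tumor is compared with its own baseline at fixed settings.

Could heating the particle-laden tissue brighten it without bubbles? Warming to 45 °C slightly alters sound speed and backscatter, but four minutes will neither boil nor appreciably coagulate tissue, and the polymer and ferrite are far too small to scatter much. Contrast mode also suppresses linear tissue echoes while retaining the strong nonlinear response of gas bubbles, so any thermal contribution should be minor.

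You can therefore take the increase in linearized intensity as a good estimate of the new perfluoropentane bubbles' echo contribution in that plane.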